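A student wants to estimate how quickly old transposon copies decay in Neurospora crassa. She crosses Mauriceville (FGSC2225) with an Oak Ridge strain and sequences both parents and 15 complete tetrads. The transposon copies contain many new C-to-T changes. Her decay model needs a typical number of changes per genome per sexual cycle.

One parent is Mauriceville, a natural rid mutant largely lacking repeat-induced point mutation (RIP).

Question 1. Do plentiful changes show that both parents perform RIP?

No. RIP precedes nuclear fusion, and Oak Ridge can supply nearly all of them without rescuing Mauriceville.

Question 2. What should enter her model?

She should assign mutations by flanking polymorphisms and divide the proficient parent's detection-corrected count by 15. Averaging both parents roughly halves it.

Question 3. How should she treat Mauriceville?

She should report it separately and check for clustered changes, since its deficiency may be partial.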